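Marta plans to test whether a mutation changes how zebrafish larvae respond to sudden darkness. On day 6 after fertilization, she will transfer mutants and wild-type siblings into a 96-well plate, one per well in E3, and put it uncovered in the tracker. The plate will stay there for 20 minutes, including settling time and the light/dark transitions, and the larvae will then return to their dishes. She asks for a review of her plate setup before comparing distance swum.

Uncovered wells deserve a second look when larvae are to be tracked for several days. Over that span the wells lose a noticeable amount of water, and daily refills make the salt concentration rise and fall. Larvae kept that way behave less robustly, and for less time, than larvae under adhesive film, quite possibly as a result of those swings. For such a recording, it is worth running sealed and open siblings together and adopting film if the sealed group does at least as well without too many wells lost to bubbles.

Marta's larvae, however, will be in the plate for 20 minutes. Evaporation is negligible in that time, and she will never need to refill a well. The medium at the last dark transition will be essentially what she pipetted in. Film would have no water loss worth preventing, and it would trap bubbles in some wells, forcing her to discard data from perfectly good animals.

She should fill the wells equally, intersperse the genotypes across the plate, and run the test with open wells as planned.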